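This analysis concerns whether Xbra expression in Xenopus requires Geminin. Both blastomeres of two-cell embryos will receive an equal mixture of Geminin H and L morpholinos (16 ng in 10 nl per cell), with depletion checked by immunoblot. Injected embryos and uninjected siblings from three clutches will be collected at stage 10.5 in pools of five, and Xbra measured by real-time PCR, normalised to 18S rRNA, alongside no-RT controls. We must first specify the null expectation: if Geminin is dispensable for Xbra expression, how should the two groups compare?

Let's start with what we measure. Xbra is transcribed zygotically in the prospective mesoderm, while 18S rRNA at stage 10.5 is overwhelmingly maternal, so it gives us a stable denominator. If Xbra doesn't need Geminin, directly or indirectly, depletion should change neither quantity.

Could the morpholinos shift Xbra by themselves? Uninjected siblings don't control for that, but 32 ng per embryo is an ordinary dose for Xenopus laevis. To mimic a severalfold loss, an off-target effect would have to disrupt mesoderm induction or substantially harm the embryos. That is possible, but it isn't our default expectation. Injection could also delay development slightly while Xbra is rising, though matching embryos by the dorsal lip should keep that difference small.

So under the null, we expect about the same normalised Xbra in injected embryos and uninjected siblings: a within-clutch ΔΔCt near zero and a fold change near one, despite clear Geminin depletion on the blot and with negligible no-RT signal. A substantial, consistent drop would argue against that null, and rescue with morpholino-resistant Geminin RNA would then secure the attribution.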